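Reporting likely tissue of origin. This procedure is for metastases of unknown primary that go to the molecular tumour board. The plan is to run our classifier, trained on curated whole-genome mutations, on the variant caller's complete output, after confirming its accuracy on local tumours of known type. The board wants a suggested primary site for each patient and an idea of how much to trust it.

1. Base every report on calls that pass all quality filters. The complete output includes failed calls, which cost substantial accuracy.
2. Freeze the model and score the known tumours unfiltered (U) and fully filtered (F). Quote F to the board, since it reflects the input used for reports.
3. If U is far below F, find the substitution and context most inflated relative to training data. One artefact can cause most of the loss, which writing it off as general noise would hide.
4. Delete only that class's failed calls and rescore (S). The share recovered is (S − U)/(F − U). For one attention network on one whole-genome pipeline, removing false thymine-to-guanine calls in guanine repeats recovers about four-fifths. Our culprit may differ or be absent.
5. If most of the gap closes, exclude those calls permanently. Otherwise try other classes, then rely on broad filtering.
6. If F is also poor, examine surviving artefacts, mutation burden and cohort differences before reporting.
7. Keep all filters on even after finding a culprit, because they can add about five percentage points more.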